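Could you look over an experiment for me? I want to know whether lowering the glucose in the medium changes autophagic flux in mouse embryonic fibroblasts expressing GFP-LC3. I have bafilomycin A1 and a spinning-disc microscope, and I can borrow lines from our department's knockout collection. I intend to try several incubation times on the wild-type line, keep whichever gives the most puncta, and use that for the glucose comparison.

Borrow an autophagy-null line and give it the same GFP-LC3 reporter before you choose a time. Wild type alone cannot show whether all the accumulation depends on autophagy.

The warning comes from Dictyostelium expressing GFP-Atg8. There, 1 μM concanamycin B takes about two hours to clearly block flux, and that exposure also mildly changes puncta in the atg1 knockout, which makes no autophagosomes. The amoeba starting points are 1.5 hours of that drug, or one hour of EDTA-free protease inhibitors at 2.5 times the recommended concentration. Neither the effect nor those timings can be assumed for bafilomycin in fibroblasts, so run your own pilot.

1. Treat both lines with your planned dose or vehicle for several times, at both glucose levels, in independent repeats.
2. Calculate mean puncta per cell with drug minus the vehicle mean.
3. Ask whether the null's change is appreciable beside the wild-type effect you want to interpret.

If the null barely responds, choose by wild-type accumulation as planned. Otherwise, take a time that gives measurable wild-type accumulation before the null responds, and report flux as relative.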